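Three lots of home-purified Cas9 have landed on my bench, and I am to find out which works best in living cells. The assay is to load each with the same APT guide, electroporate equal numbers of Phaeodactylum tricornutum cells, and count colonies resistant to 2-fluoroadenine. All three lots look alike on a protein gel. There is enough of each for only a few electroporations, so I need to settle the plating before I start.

Sparse counts would make the lots hard to rank, so recovery matters most. That means putting 5 µg/ml adenine into the half-salinity L1 agar along with the 10 µM 2-fluoroadenine.

My instinct is to use the drug alone, since adenine is toxic to the parent strain and the mutants have lost its salvage enzyme. But that reasoning predicts recovery badly. Without adenine I would miss many real knockouts, and with it the drug still suppresses unedited cells.

Every sample will get two days without selection, the same range of plating densities, and at least two weeks to grow. After restreaking and genotyping both alleles, I will score each lot as colony count × fraction confirmed edited ÷ cells plated. I will assess survival of the pulse on plain agar, where adenine cannot distort it.

The benefit has had little direct testing, so I will first halve one electroporation between supplemented and unsupplemented drug plates. Cells given Cas9 without a guide should leave both kinds empty.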